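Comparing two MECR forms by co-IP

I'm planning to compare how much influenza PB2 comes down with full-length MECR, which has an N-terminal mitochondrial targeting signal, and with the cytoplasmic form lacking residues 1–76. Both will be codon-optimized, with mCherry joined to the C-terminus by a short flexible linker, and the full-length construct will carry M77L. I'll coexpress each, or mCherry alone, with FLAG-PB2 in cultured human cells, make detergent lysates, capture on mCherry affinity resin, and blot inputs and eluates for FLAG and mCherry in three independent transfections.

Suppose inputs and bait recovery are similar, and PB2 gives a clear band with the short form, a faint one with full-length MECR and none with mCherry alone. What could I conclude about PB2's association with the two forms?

You could conclude that PB2 associates with MECR and co-precipitates preferentially with the short, cytoplasmic form. Similar inputs and bait recovery mean that protein amounts don't explain the difference, and the blank mCherry control argues against binding to the tag or resin. If the faint band recurs across your three transfections, it indicates a weaker recovery with full-length MECR that is still above background.

Could the engineering have sent either form to the wrong compartment? That would require disrupting or creating a targeting signal, which is unlikely with this design. C-terminal mCherry leaves the N-terminal presequence free, codon optimization preserves the protein sequence, and M77L is a conservative change outside the presequence that stops the full-length construct from also making the short form. The deletion removes mitochondrial targeting, as intended.

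As with any co-IP, this measures association, direct or within a complex, rather than intrinsic affinity. The preference fits the short form being more accessible to PB2 while full-length MECR is imported into mitochondria.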